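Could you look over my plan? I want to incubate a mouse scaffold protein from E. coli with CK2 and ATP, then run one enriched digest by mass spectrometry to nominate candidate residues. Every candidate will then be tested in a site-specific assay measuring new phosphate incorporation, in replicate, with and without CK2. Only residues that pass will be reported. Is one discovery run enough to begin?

The usual approach takes every identified site, which overstates the evidence if that list becomes the kinase's reported targets. Bacterially made substrates can show sites with no kinase added. Labs differ on this, so anyone assigning targets from the list should check their batch with replicated ATP-only controls.

Your list, however, only nominates residues. Each must then show CK2-dependent incorporation in a separate assay, so an extra hit costs some bench time without becoming a false assignment. Go ahead with the single run, and report the residues that pass your follow-up.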